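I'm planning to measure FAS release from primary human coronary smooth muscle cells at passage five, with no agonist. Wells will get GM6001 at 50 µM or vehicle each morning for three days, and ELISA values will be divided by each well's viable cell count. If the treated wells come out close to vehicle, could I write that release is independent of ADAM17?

Best answer. Unequal growth is what most people would query, and your cell counts cover that. The weak link is going from "the drug did little" to "the enzyme does little". Those statements are equivalent only when the drug faithfully reports dependence in that particular assay, and success in short, stimulated assays doesn't guarantee this over days at rest.

With basal FAS shedding in vascular smooth muscle, the two come apart, for reasons still unknown. Generous daily GM6001 or BB-94 has little effect, yet lowering ADAM17 clearly cuts release. Your sentence would probably put a false negative in print.

So no, that outcome couldn't exclude ADAM17. Settle it with two independent lentiviral shRNAs, verifying depletion when collection starts and ends. Calculate the reduction as 1 − (knockdown ÷ non-targeting control), using at least three biological replicates and two isolates. Compare TIMP-3 overexpression with TIMP-1 and TIMP-2 as supporting evidence. Write that ADAM17 is not a major contributor only if strong depletion changes nothing and the confidence interval rules out a meaningful reduction.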